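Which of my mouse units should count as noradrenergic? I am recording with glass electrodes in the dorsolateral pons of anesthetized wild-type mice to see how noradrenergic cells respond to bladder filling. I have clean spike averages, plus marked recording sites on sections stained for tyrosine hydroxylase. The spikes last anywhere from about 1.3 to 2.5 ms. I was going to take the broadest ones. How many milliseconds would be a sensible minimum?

No minimum is dependable, because ordinary spikes can stretch as a whole and become equally broad. Notches are too often absent to help. Instead, turn each main peak upward and time two landmarks from onset: the return through zero (D2) and the following trough (D3). Ordinary spikes give D3/D2 near 1.5, whereas a value beyond roughly 1.7 flags a candidate's disproportionately late trough. That boundary has only thin support, from rats, so plot your ratios and split only at a visible gap. Call candidates putative noradrenergic when their sites also fall among stained cells.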